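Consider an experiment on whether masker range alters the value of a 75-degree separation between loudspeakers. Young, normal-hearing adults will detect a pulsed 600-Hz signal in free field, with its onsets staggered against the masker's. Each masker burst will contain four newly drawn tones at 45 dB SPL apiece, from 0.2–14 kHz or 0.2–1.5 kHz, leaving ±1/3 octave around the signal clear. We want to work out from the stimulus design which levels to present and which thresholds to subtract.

Begin with the draws. The ranges cover 6.13 and 2.91 octaves. Removing the 0.67-octave protected band leaves 5.46 and 2.24, so narrowing makes the four tones about 2.4 times as dense.

Now assume that threshold follows average energy per octave. The predicted rise is 10 log10(5.46/2.24), about 4 dB. This assumed step makes a poor forecast, because thresholds average about 20 dB higher with the narrow masker. The cause is unknown. Listeners may stop hearing the signal as a separate sound, or tones beside the protected band may mask more than their average energy suggests. Differences in listeners, practice and density could also contribute.

Next, write release as R = C − S, where C is the co-located threshold and S the separated one. Using the broadband C with the narrow S gives R(narrow) − [C(narrow) − C(broad)]. The entire baseline shift is lost from the answer. Here, expect about 30 dB of release with the narrow masker and a few decibels with the broad one, so the error could hide most of the contrast.

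The procedure follows from these two shortfalls.

1. Allow for a 20-dB rise, possibly more with co-located sources. As a first estimate of C(narrow), try tones of the same count, level and timing within a third of an octave of the signal, and start staircases above that threshold.
2. In a few listeners, interleave quiet, broad, narrow and density-matched broad conditions with co-located sources. Matching needs about ten tones, so account for 4 dB more total level. Drop the allowance only if the gap vanishes without matching. If matching closes it, control the tones near the signal.
3. Interleave both ranges in all listeners, expressing thresholds relative to each person's threshold in quiet.
4. Calculate C − S within each range, and check individuals for floor effects before interpreting a small value.

The design therefore requires four masked thresholds and one quiet threshold from every listener.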